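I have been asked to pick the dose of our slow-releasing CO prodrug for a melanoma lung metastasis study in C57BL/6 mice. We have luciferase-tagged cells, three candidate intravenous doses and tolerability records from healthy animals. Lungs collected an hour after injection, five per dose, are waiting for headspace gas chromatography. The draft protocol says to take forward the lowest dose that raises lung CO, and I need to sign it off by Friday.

Untreated lung already holds roughly 8–9 pmol/mg of CO, with a standard deviation of 1–2. A working dose could add a brief increment that disappears in that scatter. By 16×(SD/difference)², seeing 1 pmol/mg at an SD of 1.5 takes about 36 mice per group. With five, I could discard a good dose and escalate needlessly.

I will rewrite the rule around tumor response. Each tolerated dose gets a three-week pilot against its matched CO-depleted product, starting with six mice per arm and imaging weekly. I will fit log(signal) = a + b×day + c×treatment + d×day×treatment by generalized estimating equations, clustered by mouse. Here d is the change in growth rate.

Before dosing, I will commit to advancing the lowest tolerated dose whose 95% interval for d is below zero and whose effect is large enough to matter. Histology will check the imaging.

Lung CO goes in the report as description. Evidence on its usefulness is thin, so it earns a vote only if it proves to track response in our model.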